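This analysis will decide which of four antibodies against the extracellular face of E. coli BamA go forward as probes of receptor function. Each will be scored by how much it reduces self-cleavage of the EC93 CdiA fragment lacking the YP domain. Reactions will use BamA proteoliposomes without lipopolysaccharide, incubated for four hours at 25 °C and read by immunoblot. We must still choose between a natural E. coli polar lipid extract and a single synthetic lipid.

We will use a synthetic lipid, specifically DMPC (14:0 phosphatidylcholine). Extract suits barrel-folding assays, but CdiA cleavage can be undetectable in it, which would leave no signal for an antibody to block. Because DMPC allows about 10% cleavage without BamA, every run will include matched empty liposomes.

Inhibition will be calculated as 1 − (A − E)/(U − E), where A, U and E are the fractions cleaved with antibody, without antibody and with empty liposomes. We will rank antibodies only from runs in which U clearly exceeds E.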